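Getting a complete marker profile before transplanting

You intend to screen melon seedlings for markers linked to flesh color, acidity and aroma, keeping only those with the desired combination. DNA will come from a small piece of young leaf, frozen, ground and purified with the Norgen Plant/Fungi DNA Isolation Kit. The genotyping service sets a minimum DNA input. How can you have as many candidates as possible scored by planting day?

A rushed selection list could omit valuable seedlings simply because their extracts missed the input threshold. It would be easy to blame small leaves, when the kit's standard 65°C lysis is itself costing DNA.

To prevent this, mix the powder with the normal lysis reagents and let it stand at about 25°C for 10 minutes. Keep tissue mass, washes and elution volume as they were. Young melon leaves give about one and a half times the heated yield this way, which can carry a borderline sample over the minimum. The DNA looks no more degraded on a gel.

Judge each extract by fluorometry. A260/A230 usually improves in melon as well, but that may reflect the greater DNA concentration and does not demonstrate that contaminants are gone.

If your supplies change, revisit the temperature. Qiagen DNeasy should remain at 65°C, while another CTAB kit would need its own paired check. With Norgen, process the seedlings at room temperature, and re-extract any that still fall short before deciding which plants to discard.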